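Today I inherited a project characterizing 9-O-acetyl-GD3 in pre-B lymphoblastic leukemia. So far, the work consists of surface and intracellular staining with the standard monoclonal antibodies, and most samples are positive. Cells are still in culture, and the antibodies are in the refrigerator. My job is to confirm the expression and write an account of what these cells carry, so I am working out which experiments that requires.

An antibody against a ganglioside's sugars may also find similar sugars on proteins. I therefore cannot assign all this fluorescence to lipid, and more staining would leave the same ambiguity.

A Western comes first, because enough protein-bound 9-O-acetyl sialic acid lasts through electrophoresis and transfer. With D1.1 or M-T6004, I should anticipate many bands, among them one around 75 kDa and one around 100 kDa attributed to sialylated nucleolin. Those expectations derive mostly from a single line, so I need to verify them here.

I'll make 1% Triton X-100 lysates at pH 7.4, compare glycan antibody and anti-nucleolin strips, and then blot immunoprecipitated nucleolin with the glycan antibody. A band alone won't prove O-acetylation. For that, binding of an esterase-inactive hemagglutinin-esterase Fc probe must disappear after active 9-O-acetylesterase but persist after inactive enzyme or buffer. The antibodies need their own set of treated strips.

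Any statement I make about the ganglioside itself will rest on mass spectrometry of a lipid extract never exposed to base.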